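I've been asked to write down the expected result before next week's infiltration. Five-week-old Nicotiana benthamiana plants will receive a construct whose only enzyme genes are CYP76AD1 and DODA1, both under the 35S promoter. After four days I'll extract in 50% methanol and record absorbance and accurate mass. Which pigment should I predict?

Those genes stop at unstable betanidin, so the plant chooses any finishing step, and my measurements may not distinguish its choices. When related products give identical readings, they get counted as whichever one we had in mind. I remember this from antibody fragments: two heavy chains can pair into a dimer that matches the proper heavy–light product in size and melting temperature, yet binds no antigen. Several agreeing tests then overstate purity.

My agreeing tests would be absorbance near 538 nm, m/z 551.15 and glucose loss to 389. I'd be tempted to write "betanin", but gomphrenin I passes all three, so I could claim a compound that's barely there.

Which isomer dominates is something I have to look up. The evidence is slim, but it favours gomphrenin I, probably because a leaf enzyme puts glucose on position 6 instead of 5. That's my prediction. To test it I'll add a C18 separation, run both authentic pigments, and compare retention times. Then I'll spike each into its own portion of extract, expecting only gomphrenin I to enlarge the main peak without splitting it.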